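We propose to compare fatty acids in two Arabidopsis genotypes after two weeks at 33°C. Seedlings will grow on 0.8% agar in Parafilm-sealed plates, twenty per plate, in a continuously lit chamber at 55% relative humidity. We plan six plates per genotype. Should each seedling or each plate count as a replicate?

Review: Long exposure to heat at moderate humidity made me pause, because replication can't rescue plants stalled by drying air. Potted Arabidopsis needs at least 80% humidity above about 32°C, probably because its leaves otherwise lose water faster than roots replace it.

That requires the leaves to be exposed to the chamber's air. Yours will be sealed in with a gel that is mostly water, which keeps their atmosphere close to saturation. The chamber's 55% isn't what they experience, so leave the setting alone and proceed as proposed. Seedlings sharing a plate aren't independent, so pool them into one sample, randomise plate positions, and analyse six replicates per genotype.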